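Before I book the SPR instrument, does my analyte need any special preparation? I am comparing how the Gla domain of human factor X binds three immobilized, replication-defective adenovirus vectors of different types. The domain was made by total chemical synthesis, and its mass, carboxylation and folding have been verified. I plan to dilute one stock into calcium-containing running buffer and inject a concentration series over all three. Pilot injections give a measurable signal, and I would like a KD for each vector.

Your plan is fine. Extra treatment matters when factor X is purified from plasma, because accompanying active factor Xa can distort measurements on some adenovirus types and not others. Such stocks get the inhibitor GGACK, followed by dialysis. Your material is a synthetic Gla domain, with no plasma source and no protease domain, so there is no Xa to inhibit. Dilute it as planned and run your series. Subtract the reference and blank signals, fit a global 1:1 model, and report KD = koff/kon wherever the fit is good.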